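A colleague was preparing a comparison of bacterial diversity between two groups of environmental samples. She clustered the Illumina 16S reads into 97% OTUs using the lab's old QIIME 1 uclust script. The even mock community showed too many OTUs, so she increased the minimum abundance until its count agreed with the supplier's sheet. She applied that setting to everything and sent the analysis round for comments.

Most people would reach for the same adjustment, since the mock is the only sample with a known answer. However, all its true members are abundant and survive almost any reasonable threshold. Environmental communities have many rare members, so her setting may have deleted much of the diversity she meant to compare.

She should return to the reads, remove PhiX and other non-16S sequences, and recluster. A suitable opening filter discards OTUs with one or two reads overall and those under 0.005% of the table's total. With group labels hidden, she should examine what each sample keeps above and below that value, lowering it if credible OTUs abundant in a few samples vanish.

A mock that is still several times too rich calls for diagnosis. Extras pieced together from different reference sequences are chimeras, and extras shared with other libraries suggest contamination. Uclust can leave hundreds of false OTUs even after chimera checking, so she should replace it with UPARSE, mothur or a denoiser. She can then rarefy and report whether the relative difference holds across cutoffs.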